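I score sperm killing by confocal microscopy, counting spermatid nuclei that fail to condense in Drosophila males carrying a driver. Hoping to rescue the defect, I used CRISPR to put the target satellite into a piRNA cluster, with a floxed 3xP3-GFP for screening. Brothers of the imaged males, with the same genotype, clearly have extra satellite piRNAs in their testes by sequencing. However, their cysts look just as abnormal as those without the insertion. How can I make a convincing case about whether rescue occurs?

Most people would image more cysts and sequence another library. Both improve precision, but neither tells you whether the added RNAs work. The strong promoter driving GFP sits inside the cluster, where it may cause inactive RNAs to be produced and hide a real rescue. That possibility rests on one construct in one cluster, but your allele makes it easy to examine.

Spend the next few generations removing GFP. Introduce Cre, collect chromosomes that have lost fluorescence, and segregate Cre away. Use PCR to establish that the cassette has left and the satellite has stayed. Image the original, GFP-positive and excised genotypes side by side in the same background, using at least ten males each. Recheck their small RNAs, including host cluster output.

Seek a second line of evidence by elevating RNAs from the satellite's own locus. A kipferl mutant might do this, although it disturbs other repeats too. Give its phenotype weight only after replicated sequencing confirms more satellite small RNAs in testes of the genotype you image.

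Rescue confined to the excised insertion, backed by that second approach, points to marker interference. No rescue despite elevated RNAs applies only to this dose and driver haplotype.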